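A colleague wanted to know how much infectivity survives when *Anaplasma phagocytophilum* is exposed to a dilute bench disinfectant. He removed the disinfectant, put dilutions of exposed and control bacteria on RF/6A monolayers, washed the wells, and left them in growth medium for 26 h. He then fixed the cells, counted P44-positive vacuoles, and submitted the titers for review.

These titers are probably too low, which could understate survival. Vacuoles start discharging bacteria at around 18 h, so many originals were gone by fixation, while some of those counted were secondary. The shortfall can be about fourfold, but no fixed multiplier repairs it. Repeat the assay, adding 105 µM chloramphenicol to all titration wells at 16 h and leaving it until fixation at 24 h. This stops the protein synthesis needed for discharge. The schedule rests on one strain, so confirm that vacuoles remain full and perinuclear.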